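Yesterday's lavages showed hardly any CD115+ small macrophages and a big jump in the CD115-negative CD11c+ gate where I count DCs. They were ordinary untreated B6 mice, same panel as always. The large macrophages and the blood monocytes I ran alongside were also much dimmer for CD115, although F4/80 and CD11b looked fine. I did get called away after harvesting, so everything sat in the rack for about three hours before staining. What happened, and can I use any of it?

The cells almost certainly lost surface CD115 during those three hours, assuming the rack was at room temperature. The receptor is readily shed and internalized after harvest, whereas F4/80 and CD11b hold up much better. The CD11c+ cells from your small macrophage gate then fell into the CD115-negative gate and were counted as DCs.

You can check this in yesterday's files by adding the small macrophage and DC gates together. A roughly normal total supports misclassification, although CD11c-negative macrophages may have fallen outside both gates.

Large macrophage frequencies should be usable if you gate on F4/80 and CD11b and viability was good, as should lymphocytes and blood monocytes identified without CD115. Treat absolute counts cautiously because macrophages stick to warm tubes. You can report a combined F4/80-low MHCII+ CD11b+ population with the delay noted, but exclude the separate small macrophage and DC counts and all CD115 intensities. Moving the gate will not reliably recover them.

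Next time, collect into cold PBS with 2 mM EDTA in polypropylene tubes, put them straight on ice, and stain within an hour. To confirm the cause, split one lavage between ice and the bench for three hours. If both halves are dim, try a fresh vial of CD115 antibody. Even in fresh lavage, the CD115+ CD11c+ cells include some probable DCs, so for closer counts, split them by intracellular RELMα, which marks the macrophages.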